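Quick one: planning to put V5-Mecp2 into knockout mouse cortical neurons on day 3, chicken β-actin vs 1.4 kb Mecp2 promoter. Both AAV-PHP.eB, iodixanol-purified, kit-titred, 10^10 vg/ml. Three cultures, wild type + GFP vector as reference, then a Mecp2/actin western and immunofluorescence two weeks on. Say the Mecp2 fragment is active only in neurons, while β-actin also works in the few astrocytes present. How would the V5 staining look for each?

The promoter determines which cells make V5-MeCP2, while the protein determines where the stain sits within them. MeCP2 is nuclear and binds methylated DNA, which in mouse cells concentrates it at the DAPI-bright clusters of pericentromeric heterochromatin. A small V5 tag should preserve this, and two weeks is ample time for expression.

One concern is that the two preparations could deliver different numbers of genomes despite matching kit titres. A mismatch of roughly twofold is plausible and could alter brightness or the fraction of positive neurons, so a modest difference on the western would need vector genomes per cell measured before being credited to promoter strength. Changing the qualitative pattern, however, would require one preparation to transduce very poorly. With the same capsid and purification, and roughly tens of thousands of genomes per cell at ordinary plating densities, that is unlikely. Nor would a dose mismatch make a neuron-restricted promoter active in astrocytes.

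Another consideration is that astrocytes may be transduced less efficiently than neurons and may dilute the episomes as they divide. This could leave some faint or negative with the β-actin vector, but is unlikely to erase their labelling altogether.

Both vectors should therefore give nuclear V5 staining, with bright heterochromatic puncta, in many of the neurons and with variable intensity between cells. With the Mecp2 promoter, staining should be confined to NeuN- or MAP2-positive cells. With chicken β-actin, there should also be occasional positive nuclei in GFAP-positive astrocytes. Because astrocytes are few, the fields will look broadly alike in distribution. The β-actin neurons may well be brighter, although that does not follow from cell specificity alone. The wild-type GFP reference should show only background V5 staining.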